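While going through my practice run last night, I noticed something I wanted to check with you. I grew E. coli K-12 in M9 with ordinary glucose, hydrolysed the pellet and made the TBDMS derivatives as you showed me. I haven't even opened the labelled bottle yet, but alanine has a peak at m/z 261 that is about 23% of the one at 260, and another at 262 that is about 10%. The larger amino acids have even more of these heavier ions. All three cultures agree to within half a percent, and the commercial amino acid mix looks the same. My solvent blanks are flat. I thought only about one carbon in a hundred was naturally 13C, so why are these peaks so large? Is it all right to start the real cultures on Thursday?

Yes, start on Thursday. Those peaks are just what unlabelled alanine should give.

You're right that about 1.1% of carbon is 13C, but every atom in the ion has a chance of being heavy. With its derivatising groups, the 260 fragment contains eleven carbons and two silicons. The carbons contribute about 12% at 261, and silicon-29 adds another 10%. Silicon-30 supplies most of the 262 peak. Altogether, you'd expect about 23% and 9 to 10%. Larger amino acids have more carbon, and some carry a third silicon, so their heavier peaks are bigger.

For the real run:

1. Keep your practice data and include an unlabelled culture in each batch.
2. Correct for natural abundance with a program such as IsoCor, including the atoms from the derivative. Try your practice data first, which should come out within about half a percent of zero enrichment.
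3. Record each whole isotope cluster, at least 260 to 265 for alanine, and note the tracer purity for the correction.
4. Use a small inoculum, 1:100 or less, so that unlabelled cells contribute little to the pellet, and harvest in mid-exponential growth.

Aim for peak heights similar to last night's, because overloading the detector clips the biggest ion and distorts the ratios.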